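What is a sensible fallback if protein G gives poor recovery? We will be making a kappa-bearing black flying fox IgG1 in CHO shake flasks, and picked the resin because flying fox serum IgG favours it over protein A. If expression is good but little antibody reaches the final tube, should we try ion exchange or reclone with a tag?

Both suggestions assume that evidence from a pool has eliminated an option for one constituent. It cannot, since a pool's overall behaviour may mask differences within it. Your pool is serum, and its mix of subclasses is a plausible but unconfirmed source of the preference. You risk rebuilding a construct that already has a suitable handle.

Go by the subclass you are expressing. Recombinant black flying fox IgG1 purifies on protein A as well, so try that next, although a higher yield isn't guaranteed. Load clarified supernatant below capacity, wash at pH 7.4, elute with 100 mM sodium acetate, 150 mM NaCl, pH 3.0, and neutralise at once. Follow the heavy chain through the load, flow-through and eluate to locate any loss, because free light chain may pass through even when capture is good.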